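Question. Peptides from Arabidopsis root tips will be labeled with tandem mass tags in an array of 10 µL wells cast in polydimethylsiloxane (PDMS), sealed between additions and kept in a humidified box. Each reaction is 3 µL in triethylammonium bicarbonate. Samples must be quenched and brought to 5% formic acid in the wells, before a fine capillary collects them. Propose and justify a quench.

Model answer. Evaporation is the first concern at this scale, but the seal and humid box provide for it.

Less obvious is that the wells are made of a material for which the standard finishing steps were never designed. A sequence of reagents that is uneventful in one vessel can misbehave in another, and a very small sample is easily disturbed.

In PDMS chips, the conventional hydroxylamine quench followed by formic acid can cause bubbling and darkening, by a route that remains uncertain. These wells share the polymer but are roomier, so trouble is only a suspicion. If bubbles did form, the capillary might draw gas, and that root tip would be underrepresented.

I would choose Tris, which prevents the problem in chips using the same buffer and acid. Add 1 µL of 200 mM Tris, pH 8, shake for an hour, and add 4 µL of 10% formic acid. First run blank wells with each quencher, photographing every step. The hydroxylamine wells will show whether the array is susceptible, and the Tris wells should stay clear before any root samples are committed.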